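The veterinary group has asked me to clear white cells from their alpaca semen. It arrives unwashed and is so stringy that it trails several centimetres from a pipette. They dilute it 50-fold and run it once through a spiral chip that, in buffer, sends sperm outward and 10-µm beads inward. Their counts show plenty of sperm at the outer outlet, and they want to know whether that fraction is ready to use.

Those counts can't tell me. With viscous human semen, even this dilute, leukocyte-sized beads can mostly exit alongside normally focused sperm, apparently because surviving gel displaces them from the inner wall. That explanation is unconfirmed, and alpaca semen may differ, so I'll spike the sample itself with fluorescent 10-µm beads. I'll recirculate the outer output, discarding the inner, for four passes initially. The first one or two should mainly condition the fluid, with purification following. I'll count beads and sperm each time, watch for the beads returning inward, and confirm with real leukocytes.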